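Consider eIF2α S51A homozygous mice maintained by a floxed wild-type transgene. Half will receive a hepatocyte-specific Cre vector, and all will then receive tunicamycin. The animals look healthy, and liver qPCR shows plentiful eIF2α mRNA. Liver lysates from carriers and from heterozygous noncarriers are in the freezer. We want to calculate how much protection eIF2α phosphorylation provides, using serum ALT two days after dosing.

Subtracting Cre-negative ALT from Cre-positive ALT measures only the protection that the transgene supplies. That equals normal protection only if rescue is complete, which mRNA cannot establish.

Let the endogenous alleles produce an amount of protein E, and the transgene an amount T. A total eIF2α blot detects both, so the ratio of carriers to noncarriers is R = (E + T)/E. Hence T = (R − 1)E. In homozygotes, all of E is mutant, giving:

Wild-type share = T/(E + T) = (R − 1)/R.

Suppose mRNA rises eightfold but protein only 1.25-fold. The mRNA suggests 88%, whereas the protein gives 20%, well below a heterozygote's nominal 50%. Such a mouse might develop normally yet die under ER stress, and its injury would shrink the calculated protection.

The reference should therefore be Cre-negative heterozygous carriers, with rescued homozygotes analyzed separately.

The derivation assumes that E is unchanged, and no protective threshold is known. Pilot both genotypes with and without Cre for the full two days, using humane endpoints. Compare phosphorylation, CHOP induction, injury, and survival, and schedule collection before the weakest group declines.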